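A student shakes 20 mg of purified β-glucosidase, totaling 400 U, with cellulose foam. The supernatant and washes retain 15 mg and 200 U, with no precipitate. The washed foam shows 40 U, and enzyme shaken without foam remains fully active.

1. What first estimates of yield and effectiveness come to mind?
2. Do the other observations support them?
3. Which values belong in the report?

1. Most people would start with the 200 missing units, giving 200/400 = 50% yield and 40/200 = 20% effectiveness.
2. They do not. Specific activity dropped from 20 to about 13 U/mg, indicating inactive enzyme in solution. Shaking with foam can cause this even when the foam-free control is perfectly stable.
3. Both values should come from protein. Yield is bound over offered protein, or 5/20 = 25%. Effectiveness is foam activity/(bound protein × original specific activity), or 40/(5 × 20) = 40%. In this exercise, relying on activity doubled the yield and halved the effectiveness.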